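**Background**

A carbon film 20 nm thick can cover its support completely until a chemist deposits an ionic liquid on it. At larger doses the liquid can displace the film. Droplets supposedly reporting how carbon is wetted then sit on the material underneath.

Enzymes lightly crosslinked onto mineral grains can also seem secure, since ordinary rinsing leaves them in place. A solution that undoes their reversible binding removes many of them, and the lost activity can be mistaken for enzyme damage. In both cases, attachment was confirmed before its hardest test.

**Exercise**

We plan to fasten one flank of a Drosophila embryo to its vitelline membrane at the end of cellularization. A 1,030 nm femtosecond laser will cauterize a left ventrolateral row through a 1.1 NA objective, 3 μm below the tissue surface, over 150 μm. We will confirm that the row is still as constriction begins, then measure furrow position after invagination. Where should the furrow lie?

**Solution**

Here too, inspection comes before the challenge. The cauterized cells correspond to the film or enzyme, the membrane to the support, and ventral traction to the liquid, although the means of detachment differ. Stillness at the start proves little, because lateral ectoderm makes its roughly 35 μm shift only later.

A lasting anchor would draw the furrow to the left. Expect this one to resist and then release, with movement returning toward normal. The final offset will probably understate how much furrow position depends on the flank.

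That prediction rests on practical knowledge of the laser. A focus 2–5 μm below the surface makes a temporary anchor, and a focus at the epithelium–membrane interface makes one that holds through invagination. The deeper spot presumably fuses the two less well.

Aim as close to the membrane as possible, with about 200 mW at the back aperture and 40 ms exposures, adjusting focus along the curve. Record all of invagination, and accept a final furrow position only if a kymograph shows that the row stayed put.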